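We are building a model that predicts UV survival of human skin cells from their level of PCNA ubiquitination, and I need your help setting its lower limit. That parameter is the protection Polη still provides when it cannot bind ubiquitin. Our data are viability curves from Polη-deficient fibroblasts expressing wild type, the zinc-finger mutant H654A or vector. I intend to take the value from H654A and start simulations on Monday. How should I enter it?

Leave that parameter open for now, because H654A could set it too low and make every simulation too dependent on ubiquitin. Substitutions in the ubiquitin-binding zinc finger (UBZ) can deplete Polη from chromatin and impair survival far more than deleting the domain does, even at equal total expression.

First, build the construct that matters most for your model, Polη 1–511 followed by a nuclear localization signal. It has no UBZ, yet you should expect substantial rescue.

Second, account for its missing C-terminal PCNA-binding box by making a full-length PIP2 mutant, which should behave much like wild type.

Third, find out whether PCNA binding and ubiquitin binding can be modeled independently. Put alanines at the conserved hydrophobic positions of PIP1, PIP3 and PIP2, near residues 443, 483 and 707. Compare that triple mutant with the truncation carrying the PIP1 and PIP3 changes. Weaker rescue by the latter supports a UBZ contribution, and a gap that widens without the boxes suggests overlapping functions.

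Fourth, locate each protein with and without UV. Remove soluble material with mild detergent, release chromatin with micrococcal nuclease, and immunoblot both beside whole-cell and insoluble samples. Foci do not reliably report chromatin association.

Fifth, obtain the dose leaving 37% survival for stable pools with comparable expression. Convert each dose to a fractional loss, L = (wild type − construct)/(wild type − vector).

If H654A is depleted from chromatin and has a larger L than the truncation, estimate the UBZ-dependent share as L(truncation) − L(PIP2 mutant), and enter one minus that share as the remaining protection. If the two designs agree and reach chromatin normally, your H654A value is more defensible.

Either way, simulate a range. The truncation also lacks RAD18-binding, REV1-binding and regulatory sites, so it may escape normal control. The evidence for this behavior comes from ectopic expression in transformed fibroblasts and short assays with caffeine, and may not carry over to normal skin.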